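When you use BayesRC to compare a small annotated SNP class with a large remainder, it can fit effects outside the annotation even when every causal variant lies inside. Taking the counts at face value can therefore understate enrichment and suggest missed polygenic signal where none exists.

This leakage varies greatly among simulated cattle traits with a few thousand causal variants. With high heritability and causal variants confined to gene-region classes, BayesRC can fit only a couple of hundred effects outside and roughly recover even the smallest mixture component. The related BayesRR-RC usually assigns variance accurately in cattle simulations where one functional class holds everything, except for open chromatin.

Yet at heritabilities of 0.1–0.3, a class containing exactly the causal variants, about 1% of SNPs, can receive only a third or fewer of BayesRC's fitted effects. Two to three thousand then fall outside, almost all in the smallest component. The total stays roughly right, so a plausible total does not validate the split. Why these cases differ is unknown.

Leakage may arise because the large class offers many substitutes in linkage disequilibrium with causal variants. Alternatively, tiny effects may be so hard to distinguish from zero that their counts mostly reflect the prior or slow chain mixing.

If your aim is prediction, independent validation accuracy remains the right test, because it does not depend on correct counts. In simulated cattle traits, perfect annotation improves accuracy despite severe leakage. Reading counts as roughly correct is also reasonable when a matched simulation recovers them.

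The amount of leakage is not established for real traits, other species or ungenotyped causal variants. Thousands of small outside effects in your data could be leakage, real missed signal or both, so calibrate before either trusting or discounting them or their variance.

Start by summarising your real fit. One way is to tabulate mean counts by class and component, then compare non-zero rates per SNP. This can identify the enriched class while still understating the contrast.

Next, simulate several traits on your own genotypes and annotation, matching your heritability and sample size and covering plausible numbers and sizes of effects. Place every causal variant inside the annotation and refit with the same settings. If the outside counts resemble your real ones, they establish neither missed signal nor complete capture. If they are far lower, treat the excess in your data as possible real signal.

Finally, repeat with increasing fractions of causal variants outside, and report every scenario that reproduces your counts.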